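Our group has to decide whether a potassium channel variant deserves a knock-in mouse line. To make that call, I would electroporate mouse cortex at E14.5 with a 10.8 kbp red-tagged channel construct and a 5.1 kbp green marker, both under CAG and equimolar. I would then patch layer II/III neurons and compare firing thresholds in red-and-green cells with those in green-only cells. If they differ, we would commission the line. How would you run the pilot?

The natural first move is to use green-only neighbors as controls, since they share an animal and a surgery with the test cells. With your plasmids, however, they are a partly different population. In mouse layer II/III, the larger construct labels later-born, superficial neurons, and the smaller also labels deeper ones, despite equal molarity and a common promoter. Expect green-only cells to average about 30–40 μm deeper, with much overlap. Electrical properties vary with depth, so you could commission a line on a difference the variant never caused.

First, bring the green plasmid to about 10.8 kbp with noncoding backbone DNA. Matching sizes largely prevents the segregation. It also leaves fewer green-only cells, so build a red-tagged wild-type channel plasmid of the same length as your control.

Inject each equimolar pair into the lateral ventricle of separate littermates. With two negative electrodes placed laterally and the positive above the cortex, apply six 50 ms, 35 V pulses at 1 s intervals. Patch double-labeled cells in both groups, and base the knock-in decision on that comparison.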